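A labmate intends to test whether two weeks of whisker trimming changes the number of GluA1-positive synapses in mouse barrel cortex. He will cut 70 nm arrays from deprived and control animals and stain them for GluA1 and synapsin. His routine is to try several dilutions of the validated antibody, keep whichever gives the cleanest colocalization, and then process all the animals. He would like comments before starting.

The step to change is the choice of dilution. In mouse cortex arrays, certain validated glutamate receptor antibodies give a similar fraction of puncta beside the presynaptic marker all the way from 1:25 to roughly 1:3000. That fraction moves by as much as 15 percentage points with no common direction, while detected synapses per volume fall by a factor of about two to eight. Keeping the cleanest colocalization can thus sacrifice more than half of the detections he means to compare.

His pilot should run as follows.

1. He should take neighboring ribbons from a control animal and stain at 1:25, 1:125 and 1:625, leaving GluA1 antibody off a fourth. Synapsin staining and acquisition must match throughout. The strongest stain matters, because even 1:125 can lose close to half the count.

2. He should align the stacks and score them identically. One serviceable approach turns each channel into foreground probability using that channel's mean and standard deviation, searches a 0.6 × 0.6 µm window for adjoining puncta, and cuts the final probability map at 0.9.

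3. He should tabulate synapses per µm³ next to the synaptic fraction, treating anything far beyond about 1 excitatory synapse per µm³ as implausible.

4. He should offset the synapsin image by a few micrometres and score again to measure accidental pairing.

5. He should confirm that the fraction sits well above that accidental level and spans no more than about 15 points, and that the fourth ribbon gives few synapses. A larger rise with dilution would be a reason to consider a weaker stain. Failed controls would call for more titration until a stain clearly outperforms both.

With those checks met and the images inspected, he should select the greatest dilution at which density is maintained and apply it to trimmed and control animals in the same batches.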